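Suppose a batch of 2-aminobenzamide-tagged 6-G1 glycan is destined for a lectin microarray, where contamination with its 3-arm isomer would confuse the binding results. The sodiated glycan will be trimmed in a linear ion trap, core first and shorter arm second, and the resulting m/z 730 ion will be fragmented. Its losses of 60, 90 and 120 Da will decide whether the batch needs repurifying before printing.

A mixture's spectrum sums its components. The 1→3 isomer loses mainly 90 Da, at least fivefold over each other loss, so contamination raises R = I(640)/I(670) above its pure 1→6 value.

That baseline depends on cleavage order. Core-last cleavage gives roughly 5:3.5:1, so R ≈ 0.7. Arm-last cleavage gives roughly 4:6:1, so R ≈ 1.5. Using 0.7 here would therefore make pure material look contaminated.

Acquire both orders. If each matches its own baseline, these spectra give no reason to repurify. Otherwise, look for equal-mass fragments and calibrate with both isomers before declaring contamination.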